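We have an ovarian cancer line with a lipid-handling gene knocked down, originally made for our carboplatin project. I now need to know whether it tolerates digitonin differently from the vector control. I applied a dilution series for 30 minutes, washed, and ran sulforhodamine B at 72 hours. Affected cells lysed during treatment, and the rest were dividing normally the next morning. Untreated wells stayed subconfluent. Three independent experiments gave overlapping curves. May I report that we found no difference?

Yes, provided the fitted values agree with what you see. A three-day endpoint can miss resistance to a slow drug such as carboplatin, where injured cells may linger and be stained before they die. That situation calls for a longer exposure. In your experiment, the affected cells lysed within minutes and the remainder resumed dividing, so the outcome was settled well before fixation. Extending the assay would mainly risk overgrowth.

Subtract the blanks and express each line's readings as a fraction of its own vehicle wells. Fit a curve for each line in each experiment, then divide the knockdown IC50 by the matching control IC50. Average the three log ratios and calculate a 95% interval as the mean plus or minus 4.30 standard errors. Convert the mean and limits back to ratios.

If the interval covers 1, report no detectable difference in digitonin sensitivity after a 30-minute treatment, measured at 72 hours. Include the interval to show how precisely you have estimated the effect.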